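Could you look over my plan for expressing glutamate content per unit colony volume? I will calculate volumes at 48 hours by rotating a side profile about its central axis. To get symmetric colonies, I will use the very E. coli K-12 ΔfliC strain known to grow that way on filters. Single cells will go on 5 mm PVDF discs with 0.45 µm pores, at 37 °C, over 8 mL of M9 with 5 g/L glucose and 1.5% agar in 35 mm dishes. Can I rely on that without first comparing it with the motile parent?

Yes. That strain forms highly symmetric colonies under those conditions, and they stay reproducible through 72 hours, which covers your harvest. A preliminary comparison would be called for with another line, bare agar or a drop inoculum, but you are using none of them.

The strain choice matters because its motile parent grows visibly asymmetric colonies by 24 hours despite the hard agar. A volume calculated from one side would then depend on the viewing direction, and that error would pass straight into your glutamate values.

Keep the M9 starter culture exponential and below OD600 0.6. Dilute it enough to give separate colonies, filter a small aliquot, and confirm by microscopy that the founders are isolated cells. At harvest, measure the radius r at evenly spaced heights, Δz apart, and calculate V = πΣr²Δz. Divide the glutamate in each extract by the total volume of the colonies extracted.

You give up motility and one matrix component, so use the same background in every group. Go ahead with ΔfliC as planned.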